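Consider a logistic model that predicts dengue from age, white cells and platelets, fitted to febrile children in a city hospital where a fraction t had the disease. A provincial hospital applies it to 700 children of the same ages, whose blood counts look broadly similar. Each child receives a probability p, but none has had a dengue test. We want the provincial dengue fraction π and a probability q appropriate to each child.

Patients are a mixture of cases and non-cases. If these score a and b on average, the overall mean is m = πa + (1 − π)b, so π = (m − b)/(a − b).

Borrowing the city's a and b turns any unrelated score shift δ into an error δ/(a − b). With a gap of 0.25, a shift of 0.02 becomes eight percentage points. Expectation-maximisation shares this weakness, while m itself leans towards t.

Hence measure π by laboratory-testing consecutive children (400 give about ±5 points). Bayes' rule then gives odds(q) = odds(p) × odds(π)/odds(t). This also assumes unchanged groups, so verify calibration against confirmed diagnoses.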